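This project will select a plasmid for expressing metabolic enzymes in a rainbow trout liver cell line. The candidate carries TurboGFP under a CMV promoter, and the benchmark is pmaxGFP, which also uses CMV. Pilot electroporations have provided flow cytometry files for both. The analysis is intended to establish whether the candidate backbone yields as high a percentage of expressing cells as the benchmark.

The plasmids encode different GFPs, despite sharing a promoter. TurboGFP, the nonaggregating relative of pmaxGFP's reporter, tends to give weaker fluorescence and thus fewer cells above background, which would unfairly penalize the candidate.

We will therefore transfer the candidate's insert, with its translation start context, into the benchmark backbone. All three plasmids will be tested at equimolar doses on several days. The primary endpoint will be the within-day ratio of percent positive between the two TurboGFP plasmids. Evidence for the reporter effect is limited, so we will measure it in trout cells by comparing the recloned and original benchmarks.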